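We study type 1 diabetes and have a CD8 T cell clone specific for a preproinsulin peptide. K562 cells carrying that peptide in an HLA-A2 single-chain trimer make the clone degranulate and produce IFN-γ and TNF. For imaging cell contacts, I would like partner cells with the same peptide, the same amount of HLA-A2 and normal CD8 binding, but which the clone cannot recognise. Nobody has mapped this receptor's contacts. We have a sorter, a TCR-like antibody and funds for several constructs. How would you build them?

Make V152E your lead construct, changing valine 152 of the mature heavy chain to glutamate. This α2-helix substitution can silence unrelated TCRs while preserving surface display and CD8 function.

The usual choice would be K66A, but a hotspot for one peptide and receptor may matter less for another, and a T cell can respond to whatever binding remains. K66A can also depress surface levels, possibly by loosening the peptide, and the linker is no guarantee against that. You could end up imaging a sparse, weak agonist.

1. Build V152E and a few other helix substitutions in the preproinsulin trimer. A peptide that the clone already ignores cannot reveal loss of recognition.
2. Transfect them transiently, including wild-type and untransfected K562 controls, and stain for surface HLA-A2.
3. Add the clone for roughly three hours. Keep only mutants for which CD107a, IFN-γ and TNF are all at the untransfected baseline.
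4. Sort stable clones with high HLA-A2, matched to wild type, and repeat the assay. When using your TCR-like antibody, stain an irrelevant-peptide trimer too, because such antibodies can cross-react at high density.
5. Transfer the chosen mutation to a nonstimulatory trimer and express it alongside a small amount of wild-type agonist. If CD8 function is intact, the response should exceed that to the same amount of agonist alone.

Do not fall back on D227K/T228A. It removes the CD8 binding you need, and its apparent silence ends when nonstimulatory HLA-A2 on the same cell supplies that binding.

These checks matter because experience with V152E is limited to two specificities in CHO cells, and rests on activation rather than binding measurements. Residue 152 also borders the groove, so your peptide may sit differently. Finally, keep agonist off the control cells you image, since the mutant can still amplify a response to it.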